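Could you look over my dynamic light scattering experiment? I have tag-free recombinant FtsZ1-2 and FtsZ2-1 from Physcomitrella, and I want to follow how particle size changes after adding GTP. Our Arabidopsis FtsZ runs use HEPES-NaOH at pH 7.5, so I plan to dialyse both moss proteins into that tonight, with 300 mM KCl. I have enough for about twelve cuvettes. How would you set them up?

Run them in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, adjusted with KOH because sodium inhibits them. Cancel tonight's dialysis. Unlike Arabidopsis FtsZ, these proteins aggregate at neutral pH and in higher salt, and the clumps would dominate your size readings. Record 7.5 µM protein at 25 °C, then add 5 mM GTP, leaving one cuvette without it. The solubility evidence is only qualitative, so first spin a small aliquot in the new buffer and check that the protein stays dissolved.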